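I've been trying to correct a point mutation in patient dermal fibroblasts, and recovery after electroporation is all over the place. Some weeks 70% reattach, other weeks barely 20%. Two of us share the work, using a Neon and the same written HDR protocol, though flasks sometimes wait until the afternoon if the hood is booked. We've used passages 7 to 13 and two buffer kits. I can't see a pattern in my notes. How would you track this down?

My best bet is the state of the cells at harvest, followed by time spent in buffer. A few extra hours in the incubator should matter little for untreated cells, but waiting on the bench, after trypsinization or in a synchronization drug could matter a lot, so establish what waiting actually involves.

1. Standardize the culture. Seed a fixed number two days ahead, feed the day before, and harvest at 70 to 80% confluence, since crowded cultures can recover poorly.
2. Standardize handling. Harvest only once the hood is yours, keep time in Buffer R under 15 minutes, and plate into warm, antibiotic-free medium. Watch each other once, looking for overtrypsinization and tip bubbles, which cause arcing.
3. If your protocol includes overnight nocodazole, time it to end at your hood slot, after about 15 hours. Arrest can make mouse fibroblasts much more sensitive to the pulse, and extra hours can worsen survival. Your cells may differ, so compare on-time, delayed and untreated flasks at your usual voltage and about 15% lower.
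4. Check passage. Patient fibroblasts can be slowing by passage 13, so compare with an early vial.
5. Check reagents. Use one donor preparation and dose, and compare the kits side by side.

For the quickest test, split one harvest between you, and each pulse samples immediately and after 30 minutes in buffer, with unpulsed controls. Count attached cells the next day. A gap between operators indicates technique, while a decline with time indicates holding. If everything agrees, compare subconfluent and confluent flasks, then passages and kits.

From now on, photograph each flask and log harvest-to-pulse time. If recovery stays erratic, test for mycoplasma, then reduce the voltage or donor dose.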